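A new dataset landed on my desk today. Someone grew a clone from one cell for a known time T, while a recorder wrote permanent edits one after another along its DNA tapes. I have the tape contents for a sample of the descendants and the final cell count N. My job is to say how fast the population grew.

I need trustworthy branching times. Fitting an editing model to a locked UPGMA topology sounds efficient, but it can inflate growth twofold or more. So I'll let topology and times vary together in SciPhy, with the origin at T. If that's unaffordable, I'll multiply UPGMA branches by T/root height and fit a birth-death-sampling model to those times. The sampling fraction stays free, because pinning it to the counted value can distort growth too. With little evidence on how widely this holds, I'll test my net rate r by comparing exp(rT) with N.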